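An alteration aimed at one function can disable another, making the first look too important.

Replacing one serine in phospholipase D1 with alanine prevents phosphorylation there, but reportedly also abolishes resting activity, for unknown reasons. The lost response to stimulation therefore exaggerates phosphorylation's role.

Deleting a protein's last residue can weaken its binding to the partner 14-3-3. It also impairs the phosphorylation that binding requires, so cell assays exaggerate the loss of affinity. Both cases charge two losses to one.

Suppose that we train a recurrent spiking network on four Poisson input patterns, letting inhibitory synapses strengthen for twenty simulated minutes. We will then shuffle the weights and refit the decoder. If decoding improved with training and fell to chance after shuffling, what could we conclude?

Here too, one change can remove two things and inflate the verdict, although the mechanisms differ.

| Case | Target | Also at risk |
|---|---|---|
| Alanine | Phosphorylation | Resting activity |
| Deletion | Affinity | Phosphorylation |
| Shuffle | Learned pattern | Each neuron's fitted inhibition |

Under-inhibited neurons probably destabilise firing, so the collapse would show only that these weight values need their arrangement.

To learn whether the gain needs learned connectivity, draw a never-trained network from the initial distribution. Scale its inhibition to the trained excitation/inhibition balance, disable plasticity, check that firing statistics agree, and fit a new decoder. Such a network can recover nearly all the gain, so credit structure only with the shortfall.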